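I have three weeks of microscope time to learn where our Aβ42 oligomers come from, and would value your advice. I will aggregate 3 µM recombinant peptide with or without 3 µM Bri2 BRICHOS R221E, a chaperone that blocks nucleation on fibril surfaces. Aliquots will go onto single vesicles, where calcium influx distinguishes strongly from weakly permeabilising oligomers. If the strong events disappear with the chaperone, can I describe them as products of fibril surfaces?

No. In this assay, BRICHOS R221E suppresses strong Aβ42 oligomers even after they have formed, so their signal would disappear whatever their source.

You can see this by dividing an untreated reaction at its midpoint. Give one half equimolar chaperone and the other buffer, incubate briefly, and count strong and weak events separately beside a chaperone-only control. Expect the strong count to drop.

Spend the remaining time on three experiments:

1. Follow both populations and fibril growth at 2, 3 and 5 µM peptide. Fit them together, allowing for primary nucleation, which needs no fibrils.
2. Compare unseeded reactions with ones containing sonicated fibrils at 2.5% of the monomer concentration. Seeded Aβ42 gives mostly weak oligomers.
3. Use the unrelated secondary-nucleation inhibitor M1 at 0, 5 and 20 µM with 3 µM peptide. It reduces the weak population and leaves the strong one dominant.

The strong oligomers probably arise by primary nucleation, although fibrils may also supply some. Name a source only if all three experiments agree, and otherwise report that the chaperone reduces their activity.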